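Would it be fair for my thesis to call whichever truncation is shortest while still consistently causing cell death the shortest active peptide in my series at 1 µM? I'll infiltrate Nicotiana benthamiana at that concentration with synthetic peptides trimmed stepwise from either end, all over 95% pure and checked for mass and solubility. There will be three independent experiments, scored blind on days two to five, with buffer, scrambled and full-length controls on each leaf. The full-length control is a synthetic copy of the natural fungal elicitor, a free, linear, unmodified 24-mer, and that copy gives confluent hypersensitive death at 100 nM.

The full-length peptide gives confluent death at 100 nM, so testing at 1 µM leaves room for a truncation to lose roughly tenfold in potency, possibly more, and still respond strongly. A shorter peptide that fails might work at a higher dose, and one that passes might be much weaker than its parent. Either possibility would matter for a claim about the minimal recognized motif or equal potency. Your wording specifies both the series and the concentration, so it needs no dose-response curves.

Synthetic peptides can misrepresent an elicitor that depends on glycosylation, cyclization or presentation within a larger protein. Here the natural molecule is free, linear and unmodified, and its synthetic copy already works. Mass and solubility checks address the obvious technical reasons for a false negative. Nonspecific toxicity is unlikely at 1 µM with material over 95% pure, and the scrambled and buffer controls would expose general peptide effects or infiltration damage. Leaves vary in responsiveness, but each carries its own positive control, while blind scoring through day five in three experiments allows for slower responses and gives substance to the word consistently.

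Trimming could also reduce activity by speeding degradation in the apoplast, even with receptor binding intact. That would change the explanation for a failure without changing which peptides cause death under your conditions. Likewise, trimming from each end separately does not show that a peptide combining both deletions would work, but you are making no claim about sequences you have not tested.

Yes, the description is fair. Run the experiment as designed and call that truncation the shortest peptide in your series that consistently caused cell death in N. benthamiana at 1 µM.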